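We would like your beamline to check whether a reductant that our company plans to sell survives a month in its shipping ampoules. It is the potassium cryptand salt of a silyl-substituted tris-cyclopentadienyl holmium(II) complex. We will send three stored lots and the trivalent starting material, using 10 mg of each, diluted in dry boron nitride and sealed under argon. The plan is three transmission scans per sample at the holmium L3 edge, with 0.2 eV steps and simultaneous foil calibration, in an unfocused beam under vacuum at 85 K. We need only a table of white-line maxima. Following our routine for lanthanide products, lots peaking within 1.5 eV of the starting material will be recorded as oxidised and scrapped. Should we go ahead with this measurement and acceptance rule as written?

The rule assumes that holmium(II) absorbs well below holmium(III). That holds for europium, ytterbium and samarium, whose divalent white lines lie roughly 7 to 8 eV lower because the added electron enters the compact 4f shell and strongly screens the core. The shift therefore reports 4f occupancy, which need not follow formal oxidation state.

In this complex, the electron has a competing destination. The trigonal field of three silyl-substituted cyclopentadienyl ligands leaves a low-lying 5d orbital along the threefold axis, and the reduced ion is best described as 4f¹⁰5d¹. The trivalent starting material is also 4f¹⁰. A diffuse 5d electron changes the screening only slightly, so the intact reductant should peak within about 1 eV of the starting material, inside the rejection window.

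Fine steps and foil calibration could resolve a small shift, but would not move it beyond 1.5 eV. Argon, cooling and an unfocused beam limit damage, yet a perfectly preserved sample would still be expected to fail. Tightening the threshold is also unreliable: there is no fresh divalent reference, and changes in coordination on decomposition could move the maximum as much as oxidation does. A table of maxima would not reveal how much reductant remains.

The 5d electron does, however, produce intense visible absorption that the trivalent complex lacks, giving a much more direct measure of survival.

The measurement and rule should not go ahead as written, because they would very probably scrap good lots. The better plan is quantitative UV-visible spectroscopy of weighed portions of each stored lot against freshly prepared reductant, with acceptance based on retained band intensity. Solutions should be prepared cold in rigorously dry, air-free solvent and read promptly, since decay during the assay could mimic storage loss. Confidence that the proposed rule is unsuitable is high, while the actual shelf life remains unknown.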